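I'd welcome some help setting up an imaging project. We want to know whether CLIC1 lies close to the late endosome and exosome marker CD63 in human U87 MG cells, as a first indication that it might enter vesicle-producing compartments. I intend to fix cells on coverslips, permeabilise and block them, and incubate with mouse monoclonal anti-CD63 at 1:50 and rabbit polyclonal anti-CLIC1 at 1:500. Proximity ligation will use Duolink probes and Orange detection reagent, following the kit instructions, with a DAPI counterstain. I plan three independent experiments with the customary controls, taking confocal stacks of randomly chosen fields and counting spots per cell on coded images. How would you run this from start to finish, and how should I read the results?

If I imagine this misleading you despite clean controls, I first suspect nonspecific spots. But a spot requires two probes close enough for ligation, and sticky probes would also show up when either primary is omitted. Those controls would miss a cross-reacting polyclonal, which CLIC1 knockdown would expose. With validated antibodies, I think a dominant false signal is unlikely.

Chance proximity is harder to see, because CLIC1 is abundant and largely soluble. It probably contributes some spots, so I would compare a similarly abundant cytosolic protein before claiming enrichment. I also wonder about a false negative, since common CD63 antibodies bind the luminal face. However, a membrane is only about 5 nm thick against a reach of roughly 40 nm, and detergent opens it, so this should not preclude a signal.

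I would go ahead as planned. Fix subconfluent cells in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton X-100 for five minutes, and confirm by ordinary immunofluorescence that your dilutions work and CD63 remains punctate. For ligation samples, block for an hour at 37 °C and apply both primaries overnight at 4 °C. Then use anti-mouse and anti-rabbit PLUS and MINUS probes for an hour, ligate for 30 minutes and amplify for 100 minutes, all at 37 °C with the kit washes and no drying. Finish with Wash Buffer B and mount with DAPI.

I would run single-primary, isotype and knockdown controls alongside, collect whole-cell stacks at fixed settings, and count spots in three dimensions with one threshold, summarising by experiment. Cytoplasmic spots reproducibly above controls and reduced by knockdown would mean that some CLIC1 lies within about 40 nm of CD63. That is the first indication you want, while direct binding or exosome loading would need separate evidence.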